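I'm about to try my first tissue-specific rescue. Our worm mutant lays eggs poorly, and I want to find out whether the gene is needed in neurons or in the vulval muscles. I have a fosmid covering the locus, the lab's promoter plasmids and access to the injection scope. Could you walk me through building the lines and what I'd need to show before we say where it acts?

First check that the fosmid rescues, then express the gene's cDNA in each tissue. Use cDNA because introns can carry enhancers that drive expression elsewhere. Amplify the main isoform by RT-PCR and clone it behind rab-3 for neurons and a vulval muscle promoter such as the ceh-24 enhancer with a minimal promoter. myo-3 also works but includes body wall muscle. Add SL2::GFP to show where it's expressed, a synthetic intron and the unc-54 3' UTR.

Inject each at 10 to 20 ng/µl with myo-2p::mCherry at 2 ng/µl and carrier DNA to 100 ng/µl. Inject about 20 young adults, single the red F1s and keep three independent transmitting lines per construct. If the mutants are too bloated, inject N2 and cross the arrays in.

Pick late L4s and count retained eggs about 30 hours later, scoring 25 per line blind. Compare with array-negative siblings, N2 and mutants carrying the promoter with GFP alone.

To say where it acts, show rescue from one tissue in several lines, with GFP confined there, and no rescue from the other despite visible expression. That establishes sufficiency, while showing it's needed takes tissue-specific knockout or degradation. If neither rescues, try both together, another dose or another isoform.

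Meanwhile, try a serotonin assay. Mutants that lay in response have working muscles, which points toward neurons.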